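A hasty reader would blame the intended mutation when a rebuilt phage-defence operon stops protecting bacteria. Yet passage through a cloning strain can leave the operon damaged elsewhere, possibly because intact copies harm that host. Different defects in different clones are a hint to change hosts.

It is equally easy to dismiss a drug when treated and untreated T cells hold similar numbers of integrated HIV reporters after a week. If the drug also silences the reporter, its effect can be hidden, probably because actively expressing cells in the control are outgrown. An earlier harvest is more faithful.

Both errors overlook who prospered between setup and measurement.

**Exercise**

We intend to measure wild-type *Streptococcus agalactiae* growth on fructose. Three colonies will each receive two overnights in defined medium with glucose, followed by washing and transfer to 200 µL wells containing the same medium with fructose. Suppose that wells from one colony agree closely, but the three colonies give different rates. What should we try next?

**Solution**

Each lineage multiplies separately under pressure before it is tested. Chance variants that relieve the pressure can spread, with a different winner in each tube. The medium matches the intolerant host, the discordant lineages match the differently broken clones, and the overnights match the delayed harvest. Further adaptation could deepen the problem, and averaging could overstate wild-type growth.

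The first suspect is *fabT*, encoding the fatty acid synthesis repressor, because defined medium can enrich its mutants in one to three cultures. Sequence it from each whole population, looking for double peaks or overlapping traces. Then restart from the stock, changing both the preculture medium and the timing. Grow three colonies overnight in Todd Hewitt, refresh to an OD600 of about 0.4, wash twice in sugar-free defined medium, and inoculate at 0.05. Let the cells adjust in the wells, report lag separately, and check *fabT* at inoculation and at the end.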